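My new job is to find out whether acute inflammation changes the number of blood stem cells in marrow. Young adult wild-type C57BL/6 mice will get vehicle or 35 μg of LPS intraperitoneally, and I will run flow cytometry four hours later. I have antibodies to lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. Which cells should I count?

A cytometer counts whatever meets my marker definition at harvest, so a dimmer cell can look like a missing one. At this dose and time, CD201 falls sharply among Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, while their number holds. Requiring CD201 would give me a decline that needn't mean lost stem cells, and swapping it for Sca-1 might too.

Without a head-to-head test of accuracy to go on, I want both observations in view. I'll count the five-marker population in both groups, then separately record its CD201⁺ percentage, CD201⁺ number and CD201 intensity.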